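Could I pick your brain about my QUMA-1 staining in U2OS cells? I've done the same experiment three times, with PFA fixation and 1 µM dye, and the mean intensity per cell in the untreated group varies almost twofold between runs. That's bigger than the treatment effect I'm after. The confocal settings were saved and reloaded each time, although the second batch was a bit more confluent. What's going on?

Most likely this is ordinary variation in staining between runs. Twofold is quite plausible with a light-up dye, and saved settings don't guarantee the same laser output. Normalise each treatment to its own untreated control, stained and imaged alongside it, and analyse the log values paired by run. Your existing data may already show a consistent effect.

To shrink the variation, start with the dye. Use single-use DMSO aliquots, make one fresh dilution for all samples, and keep the volume, incubation, washes and delay before imaging identical. Standardise fixation too, say 15 minutes in fresh 4% PFA, with RNase-free buffers.

Confluence comes next, especially if batch two is the outlier, because crowding changes cell thickness, RNA content and dye available per cell. Seed counted cells and fix at 60 to 70%. For microscope drift, allow a consistent warm-up and image a fluorescent reference slide each session.

To separate these, seed two densities, stain duplicates with independently prepared dye dilutions, and image them together with that slide. Differences between dilutions implicate staining, differences between densities implicate culture, and a changing slide across sessions implicates the confocal.

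If the treated-to-control ratios still disagree, add independent repeats rather than more cells, as the effect may be too small to resolve with three.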